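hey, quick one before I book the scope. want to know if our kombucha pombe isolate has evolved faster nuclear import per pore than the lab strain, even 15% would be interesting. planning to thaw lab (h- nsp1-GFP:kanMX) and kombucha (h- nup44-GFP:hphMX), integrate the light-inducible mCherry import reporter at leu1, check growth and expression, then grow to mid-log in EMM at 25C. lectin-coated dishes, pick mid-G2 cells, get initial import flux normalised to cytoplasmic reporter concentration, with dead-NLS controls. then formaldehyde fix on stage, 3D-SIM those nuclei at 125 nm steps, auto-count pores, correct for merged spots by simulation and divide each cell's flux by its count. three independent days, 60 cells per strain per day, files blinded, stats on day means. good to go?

Since your answer is flux divided by pore count, I'm looking for anything that could shift either number by 15% in just one strain. Lectin can stress the cell wall, and activating light can stress cells, but both strains get the same treatment. Exciting GFP could also trigger a blue-light reporter early, though you only need to image pores after fixation. Integration at leu1 is shared, and the expression checks, concentration normalisation and dead-NLS controls cover reporter abundance and passive entry.

Formaldehyde can dim GFP and shrink nuclei slightly, bringing pores closer together. With equivalent labels, I would expect similar errors in both strains, and your simulation addresses merging. The different resistance cassettes seem unlikely to matter much in drug-free EMM.

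The pore labels, however, are not equivalent. The lab strain carries GFP on Nsp1, while the kombucha strain carries it on Nup44. Both are FG-repeat nucleoporins of the central channel, so each tag adds many bulky proteins to the machinery whose speed you are measuring. Nsp1 also belongs to a complex on the cytoplasmic side, so the tags differ in position and probably in number per pore. Either could alter assembly or transport modestly without affecting growth, and a dead NLS would not reveal a change in receptor-mediated import.

The labels could also bias the denominator. If Nup44-GFP pores are dimmer, more will be missed, inflating flux per pore in the kombucha isolate. Correcting for merged spots would not necessarily recover those. Because tag and strain always go together, extra days cannot separate their effects.

I'd hold the booking and make two changes. Put the identical pore tag in both backgrounds, preferably on a scaffold nucleoporin away from the channel, and compare import in each tagged strain with its untagged, reporter-carrying parent. I can't predict the size of the tag effect, but I am quite sure the current design risks creating or hiding a 15% difference.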